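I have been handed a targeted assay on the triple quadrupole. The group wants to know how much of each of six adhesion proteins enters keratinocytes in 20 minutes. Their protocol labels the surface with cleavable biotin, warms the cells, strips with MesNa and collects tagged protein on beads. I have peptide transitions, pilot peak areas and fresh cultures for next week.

My first instinct is to divide each stripped peak area by its unstripped total. But even a selective instrument cannot distinguish internalized protein from surface protein that escaped MesNa.

I need a never-warmed, stripped dish. Relative to unstripped cells, it gives the residual r, while warmed, stripped cells minus that background give uptake f. The false share is r(1 − f) / [f + r(1 − f)]. If both are 2%, half my peak is misleading.

If my numbers look like that, I will strip, quench with iodoacetamide and give the intact cells 25–50 µg/mL free streptavidin in PBS with 1% BSA for 30 minutes on ice. Five washes will follow, because any carryover would mask internal biotin at lysis. I will treat the cold dish identically and subtract its area from each peptide before taking ratios.

Residuals differ across labs, and evidence for masking is thin. I will titrate until cold cells stain like unlabeled ones while warmed cells keep their internal staining.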